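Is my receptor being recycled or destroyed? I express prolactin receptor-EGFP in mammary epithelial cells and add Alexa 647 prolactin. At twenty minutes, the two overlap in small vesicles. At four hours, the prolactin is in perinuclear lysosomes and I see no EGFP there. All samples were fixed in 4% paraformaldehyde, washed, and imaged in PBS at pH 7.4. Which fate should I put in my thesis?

**Best answer:** You cannot choose yet, because the receptor could be present with its tag switched off. At lysosomal pH, EGFP loses over nine tenths of its brightness, whereas your ligand dye is unaffected. GFP can stay hidden even in fixed cells sitting in neutral PBS, so open the membranes and look again.

Mark lysosomes with fixable dextran, using a one-hour pulse and six-hour chase, then repeat the uptake in duplicate. Include no-prolactin and untransfected dishes. Fix for 15 minutes, and incubate one set in **0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature**. Image everything in neutral buffer with matching settings. Measure GFP above background in dextran-positive compartments in both sets, since switching to LAMP-1 would also count late endosomes.

Recovered fluorescence shows that the tag arrived. Continued absence calls for a receptor antibody and lysosomal protease inhibitors, because saponin cannot revive digested GFP.

Support for this effect is limited and qualitative, and trapped acid has not been confirmed as its cause. Your paired dishes will show whether it applies.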